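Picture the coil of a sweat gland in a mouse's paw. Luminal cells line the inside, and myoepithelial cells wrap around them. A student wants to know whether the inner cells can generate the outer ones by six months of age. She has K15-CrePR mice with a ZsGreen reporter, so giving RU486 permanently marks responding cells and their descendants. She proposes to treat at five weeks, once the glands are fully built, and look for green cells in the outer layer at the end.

She will probably find them, even if no cell ever changes its fate. Waiting sounds sensible because it avoids multipotent progenitors, but separate lineages can use the same promoter. In mature glands, K15 is active in both layers. Something approaching half of the cells with an active promoter may be basal, although the share marked by Cre could differ. Myoepithelial cells divide rarely and stay for months, looking just like the descendants she hopes to find. Even a two-day pulse marks them.

The decision that matters most is therefore the age at induction. She should label while the glands are forming, when this driver appears selective for luminal cells, and get her six-month-old animals by waiting.

First, she pilots a dose suitable for pups and gives it daily from postnatal day 5 through day 9.

Second, she collects some paws on day 22, staining for K8 to identify luminal cells and smooth muscle actin to identify myoepithelial cells.

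Third, she takes confocal stacks and, for each mouse, divides green myoepithelial cells by all green coil cells. She needs a value near zero, with luminal labeling well above vehicle controls. Failing that, she reduces the dose within the same window or validates a different luminal driver.

Fourth, she harvests treated littermates on day 180, with no additional drug. She also harvests equally old vehicle controls from separately housed litters, because Cre can leak in either layer.

Fifth, she compares the two ages, scoring coil, duct and epidermis individually. Only myoepithelial labeling beyond starting contamination and leak suggests a change of fate.

Now, findings across labs are mixed, and dose or reporter sensitivity may explain part of the age effect. If you try this, run an adult-induced pilot with the same reporter and look for label in both layers. And don't borrow this window for another driver or tissue without testing it.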